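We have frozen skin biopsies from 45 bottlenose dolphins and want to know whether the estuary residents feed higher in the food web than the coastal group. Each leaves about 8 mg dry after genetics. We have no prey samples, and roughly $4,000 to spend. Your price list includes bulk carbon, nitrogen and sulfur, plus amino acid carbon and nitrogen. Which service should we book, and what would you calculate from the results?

Book amino acid nitrogen on as many animals as you can afford, plus bulk carbon and nitrogen on all 45. Estuaries often have a different nitrogen baseline, so without prey samples, bulk δ15N cannot separate diet from location. Amino acids help, because phenylalanine largely records the baseline while glutamic acid rises with each trophic step.

Your budget is about $89 per dolphin, which is unlikely to cover both for everyone. Confirm the quote, but plan on amino acids for roughly 12 per group, balanced for sex and season and excluding nursing calves. Allow about 1 mg for bulk and 3 to 5 mg for amino acids. Blubber lipid distorts δ13C, so trim it off and lipid extract the bulk portion.

From the results, I would calculate the following:

- Take glutamic acid δ15N minus phenylalanine δ15N for each animal, and compare groups with a Welch's t test and a confidence interval. This is your main result, and a larger gap in the residents supports higher feeding, though it can miss modest differences.
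- Compare phenylalanine between groups, with lysine as a cross-check, to gauge how much of the bulk difference is baseline. In cetacean skin, phenylalanine may also rise with trophic level, narrowing the gap.
- Estimate trophic position as 1 + (Glu − Phe − 3.4)/7.6. This usually underestimates cetaceans, even with a smaller enrichment for the dolphin's own step, so present it as an index.
- Ask for proline, which may be less sensitive to diet quality, and also try 1 + (Pro − Phe − 3.1)/4.5. Its reliability varies between labs and species, so first check it against skin values from bottlenose dolphins of known diet. It is safest within one population, so don't rank your groups on it alone.

The main caveat is that the 3.4 assumes an algal food web. Seagrass, marsh or mangrove inputs can shrink the gap and make residents look lower than they are. Bulk δ13C helps flag this, and a few oysters or mussels from each area would be a useful check if you can collect them.

Add sulfur only if residency is uncertain and tissue remains, since it tracks estuarine feeding well. Skip amino acid carbon, which mainly identifies the producers supporting the web. Ask for the two groups to be mixed within runs, so that batch effects cannot mimic a dietary difference.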